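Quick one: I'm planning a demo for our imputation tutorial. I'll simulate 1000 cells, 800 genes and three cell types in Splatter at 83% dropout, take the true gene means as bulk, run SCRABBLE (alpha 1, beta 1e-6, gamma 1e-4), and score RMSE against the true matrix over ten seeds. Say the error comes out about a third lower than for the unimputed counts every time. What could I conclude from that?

I find it easiest to follow one simulated cell. It is given a type and a library size, its counts are drawn, and dropout then turns many of them to zero. Nothing happens to it while it waits, so its true profile is still the right target at scoring, provided both matrices are on the same scale. SCRABBLE then pulls it towards a low-rank pattern shared with other cells and nudges the population averages towards the bulk.

Could its recovered profile just reflect my choice of parameters? Alpha, beta and gamma do affect how much it is smoothed, and picking them by searching for the lowest RMSE on these same matrices would flatter the result. But here they are fixed beforehand and held across all ten seeds. Other settings might give a different gain, but that wouldn't undo this one. With most entries zeroed and only three underlying types, I'd expect borrowing from similar cells to help without delicate tuning.

I also notice that the cell gets unusually good advice, because the bulk comes from the truth itself, with no platform bias or mismatch in composition. That reveals each gene's average, though not which cells are high or low. Since dropout pushes counts downwards, restoring averages alone could account for much of the gain. This limits how I explain the improvement, but supplying bulk is how SCRABBLE is meant to work, and ideal bulk is reasonable in a labelled demo.

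So I'd conclude that SCRABBLE, at these settings and with perfectly matched bulk, reproducibly cuts RMSE by about a third relative to no imputation in this Splatter scenario. That is a sound tutorial result. It doesn't establish the same gain on real data or better separation of cell types. To show what SCRABBLE adds beyond the averages, I'd include a baseline that fills zeros with the bulk gene means.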